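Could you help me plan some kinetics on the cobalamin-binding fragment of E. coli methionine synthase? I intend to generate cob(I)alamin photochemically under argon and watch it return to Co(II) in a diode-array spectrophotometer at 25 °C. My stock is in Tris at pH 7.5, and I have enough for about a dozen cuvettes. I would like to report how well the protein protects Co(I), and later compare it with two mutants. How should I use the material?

The usual course would be to repeat the decay in your stock buffer and call the half-life a property of the protein. But repeats all share that buffer, so their agreement cannot reveal its contribution.

There is a precedent for concern. Anaerobic Co(I) in the isolated B12-binding domain of Thermus thermophilus CarH, wild type or H132A, decays faster in Tris than in phosphate. Whether methionine synthase behaves similarly is a separate question, so spend your first cuvettes answering it.

1. Split a single batch. Exchange one half thoroughly into phosphate and put the other through the same procedure into fresh Tris. You could begin with 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, though this recipe has not been optimised.

2. Match the pH at 25 °C and adjust the salt to equalise ionic strength. Keep protein concentration and any photochemical reagents the same.

3. Degas both identically, seal three cuvettes of each, and give them equal illumination.

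4. Record the fall of Co(I) at 388 nm and the rise of Co(II) at 475 nm. For each cuvette, find the time at which half of the total absorbance change has occurred.

5. If the half-lives differ reproducibly, choose the buffer with the longer one. You will have demonstrated a buffer effect, although not its mechanism.

6. If they agree, check your seals and degassing and repeat with the remaining protein. Oxygen entering both sets could conceal a difference.

7. If they still agree, keep Tris. Both solutions could be shortening the lifetime, so describe the value as applying under those conditions.

Give the buffer, its concentration, the pH and the temperature with every half-life. Then measure both mutants in the buffer you selected for the wild type.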